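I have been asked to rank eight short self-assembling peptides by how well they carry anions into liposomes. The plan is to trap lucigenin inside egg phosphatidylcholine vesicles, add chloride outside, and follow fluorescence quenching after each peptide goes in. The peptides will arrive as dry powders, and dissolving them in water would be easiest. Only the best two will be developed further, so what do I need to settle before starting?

I need to be sure that I am not dropping a peptide because of how I added it. Some self-associating urea-carboxylates move chloride in POPC electrode assays from DMSO stocks but reportedly not from plain water. Some also work about equally from DMSO and 95:5 water/ethanol in a pH-gradient assay. Different labs get different answers on solvent, and I have peptides and another readout, so this is a reason for me to test.

I will borrow 5 mM in DMSO and 10 mol% as starting points, solubility permitting, and find one peptide and dose with a clear response. Then I will run it in triplicate from equally concentrated DMSO, water and 95:5 water/ethanol stocks on one liposome batch. I will examine each stock for solids and subtract its solvent blank.

My ranking table will give stock solvent and concentration, and no aqueous negative gets marked inactive without a DMSO run. If an aqueous stock keeps up with DMSO, I will use it. Otherwise, I will rank all eight from DMSO.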